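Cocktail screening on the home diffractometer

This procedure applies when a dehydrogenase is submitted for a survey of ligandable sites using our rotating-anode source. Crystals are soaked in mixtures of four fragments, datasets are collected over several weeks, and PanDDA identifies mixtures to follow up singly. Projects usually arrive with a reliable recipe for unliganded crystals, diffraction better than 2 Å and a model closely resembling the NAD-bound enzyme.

Grow the screening crystals with saturating NAD unless the project targets its pocket.

1. Add NAD before setting drops, starting at 5 mM. Empty cofactor sites can leave loops mobile even in excellent crystals, and PanDDA reports that variation as events, sending you after empty cocktails.
2. Do this for whole-protein surveys too, because interpretable maps are worth more than one usually unselective pocket.
3. Omit substrates and inhibitors so that their sites remain accessible.
4. Check about 40 mock-soaked crystals for retained NAD and quiet loops, because this practice rests on limited evidence.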